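When does replication merely repeat a mistake? Fly strains housed in sealed wells tolerate weekly plate changes unequally, probably because condensed droplets kill some more readily. Adding flies only makes the false difference in ageing more convincing.

Similarly, simulations that reduce every charge by one factor can describe magnesium binding adequately while underestimating calcium's, probably because bound calcium retains more charge. Longer runs preserve the error. In each case, a common setting disadvantages one candidate.

Exercise.

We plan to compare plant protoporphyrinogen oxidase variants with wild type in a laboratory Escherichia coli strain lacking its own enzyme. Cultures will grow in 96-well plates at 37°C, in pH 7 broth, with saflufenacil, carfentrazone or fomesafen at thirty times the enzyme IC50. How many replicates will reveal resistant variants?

Solution. Several distinct compounds share one setting, so some may be working far below their best, and that bias will not average out. The broth is our equivalent of the housing or the scaling factor. If it leaves wild type uninhibited, resistance will be missed at any sample size. This happens in yeast, and should be suspected in bacteria.

Fix each herbicide's pH and dose before counting replicates. Yeast can need hundreds of times the IC50, with saflufenacil working at 500 µM and pH 3, and carfentrazone at 100 µM and pH 6. E. coli will not grow at pH 3, so titrate wild type in twofold steps at pH 6, 7 and 8, with matched solvent controls. Where growth is nearly abolished, start with about four biological replicates. Where it persists, as it can with fomesafen in yeast, use enzyme or whole-plant assays.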